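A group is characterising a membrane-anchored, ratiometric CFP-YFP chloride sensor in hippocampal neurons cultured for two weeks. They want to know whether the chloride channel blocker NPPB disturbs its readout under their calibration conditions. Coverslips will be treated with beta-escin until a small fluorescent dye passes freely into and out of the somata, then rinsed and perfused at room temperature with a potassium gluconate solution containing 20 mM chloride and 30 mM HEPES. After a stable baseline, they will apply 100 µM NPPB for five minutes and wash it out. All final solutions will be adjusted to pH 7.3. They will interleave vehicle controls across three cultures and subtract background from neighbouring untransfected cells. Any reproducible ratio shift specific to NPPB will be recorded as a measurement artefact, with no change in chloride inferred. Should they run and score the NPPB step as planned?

The ratio of YFP to CFP emission can move for several reasons besides chloride. NPPB is a yellow, lipophilic compound, so it could absorb excitation light or collect in the membrane and quench one fluorophore more than the other. Either effect would be just the kind of artefact the group wants to detect. Their scoring rule would mislead them chiefly if NPPB could cause a real chloride change at the sensor.

In an intact neuron, a channel blocker could certainly do that. Here, though, the membrane passes a dye much larger than a chloride ion, and escin pores generally persist after rinsing. Blocking native channels should make no appreciable difference beside so large a leak. Continuous perfusion holds chloride near 20 mM, and the stable baseline will show that equilibration has finished. I see no credible way for the drug to build a gradient in five minutes.

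What about pH? YFP dims with acidification much as it does with chloride, and NPPB can carry protons across membranes. But the same pores admit 30 mM HEPES, and every final solution is adjusted to pH 7.3, so neither the added compound nor protons released from organelles should produce a sustained change.

I also find little room for a shift being wrongly blamed on the drug. The membrane anchor keeps the sensor from washing away, while interleaved vehicle controls capture solvent effects, bleaching and deterioration. Neighbouring untransfected cells experience the same solutions, so subtracting them accounts for changes in background light. Three cultures guard against one odd preparation. Washout may be slow for a lipophilic compound, but incomplete reversal would not imply that chloride had changed.

I cannot predict whether a shift will appear, and its size would apply only to these calibration conditions. I am confident, however, that a reproducible shift specific to NPPB could properly be called a measurement artefact, without knowing its optical mechanism. They should run and score the step as planned.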